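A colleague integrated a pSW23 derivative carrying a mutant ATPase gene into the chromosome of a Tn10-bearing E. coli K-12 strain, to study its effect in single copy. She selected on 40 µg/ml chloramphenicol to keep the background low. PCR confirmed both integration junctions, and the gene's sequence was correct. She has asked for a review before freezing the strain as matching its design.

Repeat the selection at about 10 µg/ml, after confirming that this suppresses the parent, and screen integrants by PCR across the cat promoter. With cat in single copy, chloramphenicol can favour cells in which host IS10 has jumped just upstream of it, probably raising resistance. Her junction and gene checks can miss this. A product 1.3 kb too long is the warning sign, and sequencing confirms it. She should freeze only clones giving the designed size. Evidence on doses is limited, and many integrants may carry IS10 even under mild selection, so each needs screening.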